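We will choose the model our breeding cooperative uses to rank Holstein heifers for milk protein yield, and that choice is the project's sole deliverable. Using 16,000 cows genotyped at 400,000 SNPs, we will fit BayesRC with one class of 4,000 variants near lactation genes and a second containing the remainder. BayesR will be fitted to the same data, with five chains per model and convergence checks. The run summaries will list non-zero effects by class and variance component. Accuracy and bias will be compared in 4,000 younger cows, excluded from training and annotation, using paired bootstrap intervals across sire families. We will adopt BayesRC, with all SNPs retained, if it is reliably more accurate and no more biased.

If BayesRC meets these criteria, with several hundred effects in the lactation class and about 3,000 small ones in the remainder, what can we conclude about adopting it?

The cooperative needs a ranking of heifers, and the proposed comparison tests that use directly. Both models receive the same training data and are judged on younger cows that contributed to neither the fitting nor the annotation.

The effect counts could mislead if read biologically. Linkage disequilibrium extends over long distances in Holsteins, so the several hundred lactation effects probably include many markers standing in for nearby causal variants. The 3,000 small effects are likely to blend weak signal with noise, and their number will depend partly on the prior. Neither matters for adoption, because a marker can predict well without being causal. These uncertainties would matter if the counts were used to trim the panel, but every SNP is retained, so the diffuse contribution from outside the lactation class stays in the predictions.

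An apparent gain might also come from overfitting, an unlucky chain or a few large families. The separate validation set addresses the first, and five chains with convergence checks address the second. The paired bootstrap across sire families addresses the third by allowing for the resemblance among half sisters. Relationships between training and validation animals are appropriate here, since the heifers to be ranked will also be relatives of the training cows.

Validation cows must have calved and been milked to have records, so they omit heifers culled earlier. That can shift absolute accuracy, but both models face the same animals, and nothing described suggests that it would reverse their order. Likewise, if the lactation class led BayesRC to exaggerate differences between animals, the bias comparison should reveal it.

If the stated criteria are met, I would conclude with good confidence that BayesRC is the better of the two models for ranking this population on protein yield, with an expected advantage of roughly the size seen in validation. The design supports the decision, and the cooperative should adopt BayesRC with all SNPs retained, as proposed.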